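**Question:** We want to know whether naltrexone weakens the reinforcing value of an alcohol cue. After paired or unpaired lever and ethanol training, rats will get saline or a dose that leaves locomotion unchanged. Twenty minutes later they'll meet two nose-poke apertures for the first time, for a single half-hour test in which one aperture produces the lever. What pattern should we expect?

**Best answer:** Sedation is what most reviewers would ask about, but your dose spares movement.

I'd look at the baseline, because you're trying to reduce a behaviour on the very day it is first learned. An inhibitor can only be seen to work once controls express the thing it inhibits. If your saline rats don't yet favour the active aperture, both arms will look alike, and naltrexone will seem useless whatever it really does.

That is a real possibility. Reinforcement by an ethanol cue can skip the first test, turn up in only some later ones, and be restricted to sign-trackers (rats that engage the lever in training). Blaming exploration is speculative, and brief habituation won't assure you a first-day effect. Nor does every lab see a delay, as food cues commonly work straight away.

Check with untreated paired and unpaired rats over about four daily unrewarded tests, each running 30 minutes from the first active poke. Plan four for the drug experiment too, balancing sign-trackers across treatments and specifying corrected session and subgroup comparisons beforehand. Interpret a lack of drug effect only if paired saline rats show a larger active-minus-inactive difference than unpaired ones.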